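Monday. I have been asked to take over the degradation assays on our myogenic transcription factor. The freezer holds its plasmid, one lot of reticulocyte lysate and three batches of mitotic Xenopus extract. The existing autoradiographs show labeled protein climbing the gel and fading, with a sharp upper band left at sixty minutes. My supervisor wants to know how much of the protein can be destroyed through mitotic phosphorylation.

These gels come from two successive kinase exposures, first in the lysate and then in the extract. If intermediate forms are destroyed and the most phosphorylated form is spared, phosphates gained during translation would hurry molecules to safety. Simply repeating the assay could understate destruction every time.

So I will divide one translation into untreated, plain-bead and phosphatase portions. The last gets agarose-bound alkaline phosphatase for 30 minutes at 37°C, titrated until only the fastest band remains. I need it on beads to keep it out of the extract. All three then go through 6 kDa desalting spin columns in 20 mM Tris-HCl, pH 7.5.

Matching counts and lysate content, I will mix 2 µL with 18 µL of extract at 25°C, sample over an hour, and express all bands together relative to time zero. Each extract batch gets the full set.

I am looking for a delayed upper band and less final residue after treatment. The precedent is a single factor, so if my portions agree, I will go back to untreated substrate.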